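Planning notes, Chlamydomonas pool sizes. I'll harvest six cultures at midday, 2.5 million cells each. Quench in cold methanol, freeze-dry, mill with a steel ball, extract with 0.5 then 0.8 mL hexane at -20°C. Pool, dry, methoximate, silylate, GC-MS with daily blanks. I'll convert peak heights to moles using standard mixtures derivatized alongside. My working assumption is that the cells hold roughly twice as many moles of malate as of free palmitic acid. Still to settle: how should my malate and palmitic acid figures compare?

Your standards correct for derivatization and detector response, but they never have to get out of a dried cell pellet. Your measured ratio will therefore be the true ratio multiplied by the ratio of the two extraction recoveries, and those won't cancel in hexane.

Malate is a small hydroxy dicarboxylate, present mostly as salts after freeze-drying, and is essentially insoluble in hexane. Free palmitic acid has a long hydrocarbon chain and, at these trace amounts, should extract far better, even at -20°C. Malate recovery only needs to be half that of palmitic acid to erase your twofold difference, and I'd expect it to be orders of magnitude lower. A second hexane extraction won't help, so the malate will be discarded with the debris while its standard gives a perfectly good peak.

Palmitic acid is also a common contaminant from plastics and handling, which could matter with only 2.5 million cells. Your blanks will cover that if they go through the whole procedure, and it is secondary to the extraction problem.

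Expect malate near or below detection and palmitic acid well above it, even if the cells really contain twice as much malate. To compare the pools, use a cold mixed solvent such as methanol, chloroform and water at 5:2:2, keeping the whole extract or analysing both layers if it separates. Add isotope-labelled malate and palmitic acid to the pellet before extraction and quantify each against its own label. Only then would your assumption predict figures near 2:1.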